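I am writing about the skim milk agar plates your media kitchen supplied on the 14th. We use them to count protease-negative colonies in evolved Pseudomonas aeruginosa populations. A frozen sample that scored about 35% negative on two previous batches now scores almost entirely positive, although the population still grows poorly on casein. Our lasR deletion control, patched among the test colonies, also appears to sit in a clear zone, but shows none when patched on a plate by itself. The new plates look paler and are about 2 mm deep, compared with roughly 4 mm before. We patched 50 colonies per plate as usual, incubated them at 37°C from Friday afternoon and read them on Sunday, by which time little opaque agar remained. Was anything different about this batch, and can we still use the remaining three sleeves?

The shallower pour you measured is the most likely explanation, and I would discard these scores. A 2 mm plate holds half as much casein under each colony, so it looks paler and clears much sooner. Over two days, halos from positive patches would have merged and engulfed the negatives. Your lasR control shows this well, since it only appears positive when it has neighbours. There is no reason to think your population has regained protease activity.

I can't confirm without the preparation record for the 14th whether the milk concentration was also low. For a quick indication, stack two layers of the new agar and compare them with an old plate, if you have one. If they still look more transparent, the batch probably contains less milk too.

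The three sleeves are unsuitable for your usual 50 patches over a weekend, but may well work with these changes:

- Patch only 10 to 12 colonies per plate, keeping them small and about 2 cm apart.
- Read at 16 to 18 hours and again at 24, while opaque agar still separates the halos.
- Place the wild type and lasR deletion among the test colonies on every plate, and reject any plate where clearing reaches the deletion.
- Retest doubtful colonies on their own.
- Keep the plates bagged at 4°C, since thin agar dries quickly.

Try this first with about 100 colonies from your frozen sample. A result of roughly 25 to 45% negative would be consistent with your earlier scores. If it fails, or you need 50 per plate, request replacements at the original milk concentration and 4 mm depth (about 25 mL per 90 mm dish), and keep these for checking single isolates.

Any other samples scored on this batch should be repeated. If you still have Sunday's plates and the patches remain separate, you can repatch directly from them.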